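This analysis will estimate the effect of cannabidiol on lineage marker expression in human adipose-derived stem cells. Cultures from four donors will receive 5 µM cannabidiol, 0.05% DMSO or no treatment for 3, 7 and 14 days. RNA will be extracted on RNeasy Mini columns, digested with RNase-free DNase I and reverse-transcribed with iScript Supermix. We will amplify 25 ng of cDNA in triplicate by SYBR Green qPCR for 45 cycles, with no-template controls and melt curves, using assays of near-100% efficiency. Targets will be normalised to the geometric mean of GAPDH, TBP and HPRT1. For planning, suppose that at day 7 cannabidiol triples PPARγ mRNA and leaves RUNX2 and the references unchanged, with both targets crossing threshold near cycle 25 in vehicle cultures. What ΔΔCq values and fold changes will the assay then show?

At near-100% efficiency, each cycle represents a doubling, and stable references leave the normaliser unchanged. Residual genomic DNA would pull the fold change towards one, but only if it rivalled the cDNA. After column purification and DNase digestion, any trace should appear around cycle 35 or later, roughly a thousandth of a signal at cycle 25, so it is negligible here. Tripling PPARγ will advance its Cq by log₂3, from about 25 to 23.4, while RUNX2 stays near 25. Relative to vehicle at day 7, we therefore expect a ΔΔCq of about −1.58 for PPARγ, a threefold increase, and about 0 for RUNX2, a fold change of 1.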